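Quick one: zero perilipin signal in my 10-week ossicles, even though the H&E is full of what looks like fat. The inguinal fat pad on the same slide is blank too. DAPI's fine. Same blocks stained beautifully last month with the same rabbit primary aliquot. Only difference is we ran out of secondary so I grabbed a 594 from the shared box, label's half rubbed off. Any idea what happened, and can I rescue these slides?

My bet is that the mystery secondary isn't anti-rabbit. The blank fat pad points to a staining failure, and the secondary is the only thing you changed, so this says nothing against your ossicles containing fat. Less likely, it's the right antibody but has gone off, or you're imaging with the wrong settings. Check the 594 channel with any known good slide first, especially if your old secondary was a different color.

The slides are very likely rescuable, since the primary should still be bound. Soak the coverslips off in PBS, peeling away any nail polish first, and let them slide off without prying. Hard-set mountant may need overnight. Wash three times for five minutes, block for 30 minutes, and apply a clearly labeled anti-rabbit at about 1:500 for an hour at room temperature in the dark. Then wash, repeat the DAPI and remount. Keep the sections wet throughout and handle them gently, because bone lifts easily.

Borrow a secondary that someone has used successfully this month. I'd choose 647 if your microscope allows, as it avoids any leftover 594 and much of the marrow autofluorescence. If the mystery antibody could be anti-goat, use a donkey secondary and donkey serum so it has nothing new to bind.

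Try one slide first, ideally beside a fresh section stained from scratch and a no-primary control. Crisp rings in the fat pad mean you can do the rest. If only the fresh section works, reapply the primary overnight at 4°C on the old slides, followed by the good secondary. If both stay blank, try a new primary aliquot and check any retrieval step.

For intensity comparisons, stain fresh sections together, but rescued slides are fine for identifying and counting adipocytes.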